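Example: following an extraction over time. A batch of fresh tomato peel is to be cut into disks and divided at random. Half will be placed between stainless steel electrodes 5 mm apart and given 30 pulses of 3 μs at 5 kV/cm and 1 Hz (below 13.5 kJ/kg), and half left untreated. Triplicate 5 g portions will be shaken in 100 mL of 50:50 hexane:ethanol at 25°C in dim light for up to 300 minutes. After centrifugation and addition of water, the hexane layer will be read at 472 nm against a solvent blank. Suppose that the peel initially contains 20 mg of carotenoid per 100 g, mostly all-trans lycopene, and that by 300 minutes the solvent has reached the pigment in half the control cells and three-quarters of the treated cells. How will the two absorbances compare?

The treated extract will have about 1.5 times the absorbance of the control.

Each 5 g portion contains 1 mg of carotenoid. If the cells reached give up their pigment, the control releases 0.50 mg and the treated peel 0.75 mg. Adding water leaves this in about 50 mL of hexane, giving 10 and 15 μg/mL.

Could the pulses damage or isomerize enough lycopene to offset that gain? They last only 90 μs in total, and 13.5 kJ/kg warms wet tissue by roughly 3°C at most, far short of the heating that appreciably alters lycopene. The field opens pores in membranes but is much too weak to break the pigment's bonds, and any electrode reactions will be brief and local. Cancelling the gain would require losing a third of the signal, which is implausible under these conditions.

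Lycopene in hexane absorbs roughly 0.345 per μg/mL in a 1 cm cell, so both extracts need diluting. After tenfold dilution, expect readings of roughly 0.35 for the control and 0.52 for the treated peel.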